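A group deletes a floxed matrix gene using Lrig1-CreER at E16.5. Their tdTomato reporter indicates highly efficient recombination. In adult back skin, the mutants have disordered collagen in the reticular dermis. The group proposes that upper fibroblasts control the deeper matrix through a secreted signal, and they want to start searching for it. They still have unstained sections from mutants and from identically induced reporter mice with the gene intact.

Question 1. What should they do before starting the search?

They should measure reticular recombination in both genotypes, dividing tomato-positive PDGFRα+ cells by all PDGFRα+ cells in that layer for each mouse, with sheath cells counted separately.

Question 2. Why check there with an upper-lineage driver?

Although sparse induction labels mostly arrector pili and dermal papilla, efficient induction also labels many sheath cells, reticular fibroblasts and occasional Sca1+ cells in fat. The reticular share is poorly established.

Question 3. How would reticular label affect their proposal?

Those fibroblasts may have lost the gene themselves. The group must test for local deletion before inferring a signal from above.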